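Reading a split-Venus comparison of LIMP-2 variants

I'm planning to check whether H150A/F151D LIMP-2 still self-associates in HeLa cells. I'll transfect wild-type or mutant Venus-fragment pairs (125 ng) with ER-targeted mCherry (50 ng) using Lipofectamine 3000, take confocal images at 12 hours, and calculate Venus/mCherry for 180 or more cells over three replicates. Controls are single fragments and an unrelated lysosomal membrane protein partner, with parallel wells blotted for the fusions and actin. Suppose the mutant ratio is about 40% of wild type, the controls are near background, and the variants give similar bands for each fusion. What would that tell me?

My first question is whether there is simply less mutant protein. If signal scaled linearly with abundance, I'd need a 60% drop to explain this ratio. Even if it scaled with the product of the two partners, each would have to fall by about 37%. The mCherry only corrects for transfection, but unsaturated blots should reveal losses of that size, and both fusions give similar bands. Abundance is therefore an unlikely explanation.

Next I wonder about chance encounters. Very roughly, 100,000 to a million molecules spread over 10,000 µm² of internal membrane gives 10 to 100 per µm², enough for frequent collisions. Yet the unrelated membrane partner stays near background. Assuming comparable expression, collisions contribute far less than the mutant signal.

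Then I compare timescales. Venus assembly and maturation take roughly tens of minutes to hours, and the assembled protein hardly dissociates. At 12 hours I'm seeing complexes accumulated over several hours of expression. Trapping can flatter a weak interaction, and depletion of free partners could compress the difference, but neither would readily create a 60% deficit between equally expressed variants.

I would conclude that H150A/F151D LIMP-2 still self-associates in HeLa cells, but less efficiently than wild type by this assay. That supports a contribution from these residues without making them essential. I'd check in the existing images that the variants are similarly distributed, and report 40% as relative complementation, since it doesn't translate directly into a dimer fraction or binding constant.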